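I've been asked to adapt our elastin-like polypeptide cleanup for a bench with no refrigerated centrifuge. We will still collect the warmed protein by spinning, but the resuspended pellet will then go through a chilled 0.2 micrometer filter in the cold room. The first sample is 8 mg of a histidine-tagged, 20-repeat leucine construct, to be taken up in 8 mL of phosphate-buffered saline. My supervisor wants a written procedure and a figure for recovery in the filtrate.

The filter makes the same demand as a cold spin: the product has to be dissolved when it gets there. A leucine chain this short can persist as aggregates far below the temperature that formed them, even though longer relatives dissolve readily. At 1 mg/mL, cold mixing could leave much of it on the membrane, and I might wrongly blame adsorption. The priorities are little time warm and sonication before filtering.

1. I'll limit the prep to one thermal cycle if possible, using metal-affinity purification after lysis in 8 M urea for the initial cleanup.
2. I'll keep the protein below about 0.4 mg/mL throughout cycling. For 8 mg that means more than 20 mL, so I'll use 25 mL. Diluting afterward may not undo precipitation.
3. I'll have the centrifuge ready, heat only until aggregates form, spin, and move the pellet directly onto ice. Carrying it down the corridor unchilled counts as warm time.
4. After adding ice-cold buffer, I'll bath sonicate on ice for 30 minutes, renewing the ice. A pellet may take longer.
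5. I'll read an unfiltered aliquot by dynamic light scattering at 5 °C in a prechilled cuvette. Free chains should be smaller than about 10 nm, while aggregates run to hundreds of nanometers or more. If contaminants confuse the reading, I'll filter a small portion and compare input and filtrate on a gel.
6. If product is still insoluble, I'll add cold buffer and repeat the sonication before filtering the rest and measuring recovery.
7. Any concentrated stock that gets frozen will be sonicated again on thawing.

These settings come from a single construct family, and reports from other labs don't all agree. I'll check recovery on a small portion with and without sonication before making this our standard procedure.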